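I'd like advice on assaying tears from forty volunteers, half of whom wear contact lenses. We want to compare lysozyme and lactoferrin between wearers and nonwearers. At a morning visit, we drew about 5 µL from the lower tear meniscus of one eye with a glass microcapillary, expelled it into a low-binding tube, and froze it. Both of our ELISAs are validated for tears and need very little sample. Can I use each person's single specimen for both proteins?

Yes, one specimen will serve both assays. Collection needs a protein-by-protein check when tears are soaked into paper strips or sponges, because those materials can retain some proteins more than others. Yours were drawn as liquid into a capillary, so no absorbent was involved and there are no absorbents to compare.

Dilute a portion of each specimen into each kit's working range, and run duplicates with wearers and nonwearers mixed across plates. Read the concentrations from the standard curves, multiply by the dilution factors, and compare the groups as usual.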